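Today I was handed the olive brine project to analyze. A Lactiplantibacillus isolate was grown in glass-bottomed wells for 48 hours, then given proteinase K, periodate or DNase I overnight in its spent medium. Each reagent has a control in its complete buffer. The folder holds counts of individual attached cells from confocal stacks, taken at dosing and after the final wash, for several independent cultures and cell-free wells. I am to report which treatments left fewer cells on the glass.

My first question is whether the signal could change without the number of attached cells changing. With crystal violet it could. Protease or periodate can make an established biofilm stain more heavily, possibly because a loosened layer stays put and takes up extra dye. In that assay I would need independent counts before interpreting a rise.

Here the measurements already are counts of individual cells. A cell counts once however brightly it stains, so the ordinary comparison answers the question. I will proceed as usual.

1. I will check that fields were sampled consistently and that the cell-free wells show negligible background.

2. I will convert counts to cells per unit area, averaging fields within wells and then wells within cultures. The independent culture is my replicate.

3. For each culture, I will divide the treated density by its own buffer control's density. Percentage reduction is 100 × (1 − that ratio).

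4. I will estimate confidence intervals from the log ratios and run two-sided tests, adjusting for the three comparisons.

5. I will compare final counts with those at dosing, provided the wells were washed alike. A fall below the starting density indicates net loss. A value between the starting density and a larger final control could simply reflect slower accumulation.

I can then read the results at face value. A ratio clearly below one means that treatment left fewer cells, and a ratio clearly above one means it left more. If a ratio sits near one, I will report no detectable effect under these conditions. Calling that polymer unimportant would require, at the least, evidence that the reagent was active in the medium.

No further assay is needed for the question I was asked. I will send a plot of the ratios for each culture and a table of reductions with their intervals.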